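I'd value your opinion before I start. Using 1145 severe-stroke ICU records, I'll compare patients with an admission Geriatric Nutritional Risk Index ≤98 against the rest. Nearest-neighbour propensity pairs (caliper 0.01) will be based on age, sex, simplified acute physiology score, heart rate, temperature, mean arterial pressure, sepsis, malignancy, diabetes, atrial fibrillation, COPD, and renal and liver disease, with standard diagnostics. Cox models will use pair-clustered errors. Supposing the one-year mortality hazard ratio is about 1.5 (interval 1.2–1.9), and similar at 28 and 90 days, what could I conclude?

I'd first consider what the index measures here. It combines albumin with weight relative to ideal and was developed in relatively stable older inpatients, so it relies on albumin reflecting longer-term condition. In intensive care, inflammation and fluids also lower albumin. Stroke begins abruptly, however, so admission values should retain much of the premorbid picture, and you match on sepsis, physiological severity, and liver and renal disease. The index is also meant to grade risk, so some contribution from illness doesn't invalidate it.

Next I wonder about unmatched differences, such as haemoglobin or coronary disease. Treating the hazard ratio roughly as a risk ratio, a factor that doubled mortality would need a prevalence of about 80% in the low-index group against 20% in the other to produce 1.5. That is implausible for either after matching on so many related variables, although modest inflation is possible. Stroke severity is a stronger candidate, but restriction to severe cases and the coma component of the physiology score partly cover it.

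I'd conclude that, among matched severe-stroke ICU patients, an admission index of 98 or below is associated with about a 50% higher hazard of death over one year (interval 20% to 90% higher), with a similar association at 28 and 90 days. That supports it as a prognostic marker beyond the matched characteristics. Whether nutritional treatment would reduce mortality remains a separate question.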